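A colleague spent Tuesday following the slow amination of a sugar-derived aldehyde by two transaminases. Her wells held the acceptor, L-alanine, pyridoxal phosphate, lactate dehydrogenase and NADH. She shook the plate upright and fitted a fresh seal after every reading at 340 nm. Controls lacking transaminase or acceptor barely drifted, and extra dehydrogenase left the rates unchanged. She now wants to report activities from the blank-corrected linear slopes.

Her procedure is sound. Upright shaking and fresh seals cause trouble when 2-(4-nitrophenyl)ethan-1-amine supplies the amino group, because its insoluble red product clouds the wells. Such plates need inverted shaking under one clear adhesive film, which gathers the solid and stays on for every upright reading. Here the donor is alanine, and the signal comes from dissolved NADH, consumed as the resulting pyruvate is reduced. There is no solid to gather. She should convert her slopes with an NADH calibration at the same well volume and report the activities.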